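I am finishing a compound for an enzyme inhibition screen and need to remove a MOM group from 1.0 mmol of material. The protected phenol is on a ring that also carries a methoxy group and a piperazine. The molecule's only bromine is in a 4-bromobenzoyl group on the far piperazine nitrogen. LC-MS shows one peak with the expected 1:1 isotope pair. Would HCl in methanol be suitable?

Yes, go ahead with methanolic HCl. It threatens an aryl bromide when the bromine is attached directly to a very electron-rich ring, particularly para to the emerging hydroxyl and ortho to an amino group. Protonation at that carbon is thought to release the bromine, allowing hydrogen or chlorine to take its place. Such compounds call for HBr made from acetyl bromide in methanol.

Your bromine is on a separate benzoyl ring, which the carbonyl deactivates. The oxygen and amino donors on the other ring cannot promote protonation at its carbon, so there is no reason to change acids.

Dissolve the compound in 10 mL of methanol, cool it in ice, and add about 3 mL of 3 M methanolic HCl. Let it warm to room temperature and follow it by TLC or LC-MS until the starting material is gone, usually within several hours to overnight. Evaporate and characterize the product as usual. It should lack the MOM signals in the NMR spectrum and retain the 1:1 bromine pair. Establish its salt content before preparing your screening stock.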